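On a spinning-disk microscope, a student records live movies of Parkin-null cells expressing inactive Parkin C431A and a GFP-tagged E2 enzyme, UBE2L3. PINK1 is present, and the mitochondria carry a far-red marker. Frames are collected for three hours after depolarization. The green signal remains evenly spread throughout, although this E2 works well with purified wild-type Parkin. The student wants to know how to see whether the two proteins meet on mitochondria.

Each pixel sums free and bound E2, so contrast requires many bound molecules in one place. Their number depends on local Parkin abundance and binding lifetime. Here both are low, because dead Parkin cannot build more docking sites and E2 contacts are brief. Diffuse fluorescence therefore cannot exclude binding.

Raise both through multivalency. Fuse C431A to oligomeric Ash, which lets it accumulate on existing phospho-ubiquitin without catalysis, as even dimeric GST does. Fuse the E2 to tetrameric Azami-Green, then look for mitochondrial foci after depolarization. Binding-defective UBE2L3 F63R should lack them.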